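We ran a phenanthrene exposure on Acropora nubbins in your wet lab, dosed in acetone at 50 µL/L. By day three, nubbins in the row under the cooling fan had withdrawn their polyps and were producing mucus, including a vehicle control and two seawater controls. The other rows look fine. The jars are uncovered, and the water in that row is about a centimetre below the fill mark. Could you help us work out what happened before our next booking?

The likeliest cause is evaporation under the fan, which raised the salinity. Affected seawater controls and healthy neighbouring rows argue against phenanthrene or acetone. Losing 1 cm from a 10 cm depth takes salinity from 35 to about 39, enough to stress Acropora. The fan may also have chilled that row.

If you still have the water, compare salinity between rows before topping up. Otherwise, run seawater jars in the same positions for a day or two, some covered and some open, logging temperature and salinity. High salinity confirms evaporation, while covered jars that still run cold need moving or a water bath.

For the next booking, redirect the fan and use glass or PTFE-lined covers, which also limit phenanthrene loss and transfer between jars. Check light and oxygen with the covers on. Measure salinity daily and hold it within about 0.5 of target, replacing evaporation with deionised water. Put every treatment in each row, in random order. If symptoms recur despite steady salinity and temperature, check that row's lighting and any dust from the fan.

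Exclude the whole affected row and report why. The others may be usable if their salinity held and enough replicates remain, but phenanthrene in open jars was probably well below nominal, so measure it in fresh and spent water next time.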